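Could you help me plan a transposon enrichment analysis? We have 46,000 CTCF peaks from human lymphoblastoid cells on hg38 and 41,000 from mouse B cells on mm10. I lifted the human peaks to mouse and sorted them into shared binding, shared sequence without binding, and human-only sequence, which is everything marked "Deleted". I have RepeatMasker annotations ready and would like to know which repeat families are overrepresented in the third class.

Rebuild the third class before testing it. "Deleted" means only that your chains lack the region. Aligners anchor and filter matches differently, so your class probably includes many peaks that another pipeline would place in mouse. Those peaks could distort every enrichment you calculate, and no liftOver threshold will recover them.

1. Download the Ensembl EPO mammalian alignment as a second source. Avoid alignments built from the chains you already used, since they inherit the same omissions. Convert coordinates so that the peaks and both sources use matching assemblies.
2. Rerun liftOver with minMatch set to 0.1.
3. Look up all 46,000 peaks in EPO, accepting any with at least one base opposite a mouse base rather than a gap.
4. Put a peak in the third class only if both sources fail. This is the step that matters most. The class's share is 1 − (A + B − C)/N, where A and B are the two sources' successes, C is their shared successes, and N is 46,000.
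5. Call the placed peaks conserved if they overlap a mouse CTCF peak, and otherwise alignable but unbound.
6. Tabulate peaks placed by both sources, liftOver alone, EPO alone, and neither. Matching totals can conceal quite different sets.
7. Confirm that shared placements agree, and inspect flanking gene order for a sample of rescued peaks, since pooling sources also pools their false alignments.
8. Run the repeat enrichment, then run it again with a stricter aligned-base requirement to see whether the same families emerge.

The third class could lose around half its members. That expectation rests on little evidence, without independent validation of the rescues, so take your figure from step 6. In the paper, replace "human-only sequence" with "not alignable by either method".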